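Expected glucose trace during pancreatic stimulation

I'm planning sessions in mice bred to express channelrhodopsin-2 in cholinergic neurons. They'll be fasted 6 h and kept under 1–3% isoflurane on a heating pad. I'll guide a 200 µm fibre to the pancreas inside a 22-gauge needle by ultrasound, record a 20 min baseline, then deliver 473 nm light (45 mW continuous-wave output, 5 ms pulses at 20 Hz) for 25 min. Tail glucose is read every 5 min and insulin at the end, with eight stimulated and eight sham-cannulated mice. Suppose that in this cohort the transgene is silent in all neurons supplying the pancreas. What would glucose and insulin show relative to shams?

Without channelrhodopsin in the pancreatic nerve supply, any difference from shams would have to come from the light itself. Pulses of 5 ms at 20 Hz give a 10% duty cycle, so 45 mW averages 4.5 mW. With tissue conductivity near 0.5 W/m/K, the steady warming is roughly 1–2 °C half a millimetre from the tip and under 1 °C beyond a millimetre, before perfusion is counted. This plateau is reached within seconds to tens of seconds, so heat does not keep accumulating over 25 minutes. A few cubic millimetres are affected in a gland of roughly 150–200 mm³. Shifting systemic insulin would require the few islets there to increase their output many times over, which such mild warming will not cause.

Isoflurane has a much larger effect, suppressing insulin secretion and often raising glucose by a few mmol/L. However, both groups share it, along with the needle injury, so it shapes both traces without separating them at matched anaesthetic depth.

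Glucose in the illuminated mice should therefore overlap the sham trace, probably level or drifting upward, with no fall tied to light onset. Terminal insulin should also be indistinguishable from that of shams.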